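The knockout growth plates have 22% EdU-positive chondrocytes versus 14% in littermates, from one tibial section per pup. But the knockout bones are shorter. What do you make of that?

The two findings can fit together. Most elongation comes from hypertrophic cell enlargement and matrix production, so my first guess is that knockout chondrocytes are delayed in leaving the cycle or fail to enlarge properly. EdU also only tells you the fraction in S phase, so a higher percentage can accompany fewer dividing cells overall, or a slower S phase.

First make sure the difference holds, because one section per pup is thin evidence. An oblique or off-center cut changes the mix of zones, and a smaller hypertrophic zone inflates the percentage if you counted the whole plate. Count three or four matched midsagittal sections blind, scoring resting and proliferative zones separately, and compare per-pup averages with litter accounted for.

On those same sections, measure zone heights, cells per column and terminal hypertrophic cell height, then stain neighbors for collagen X. A reduced collagen X domain or smaller terminal cells would support a hypertrophy defect. Short columns would suggest a smaller proliferating pool, while disordered ones would suggest that cells aren't stacking along the growth axis. If all that looks normal, try TUNEL for cell loss.

In the next litter, compare a two-hour EdU pulse with a 48-hour chase to see how quickly cells reach the hypertrophic zone. Weigh the pups too, since proportionately small animals would raise the possibility of a systemic cause.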